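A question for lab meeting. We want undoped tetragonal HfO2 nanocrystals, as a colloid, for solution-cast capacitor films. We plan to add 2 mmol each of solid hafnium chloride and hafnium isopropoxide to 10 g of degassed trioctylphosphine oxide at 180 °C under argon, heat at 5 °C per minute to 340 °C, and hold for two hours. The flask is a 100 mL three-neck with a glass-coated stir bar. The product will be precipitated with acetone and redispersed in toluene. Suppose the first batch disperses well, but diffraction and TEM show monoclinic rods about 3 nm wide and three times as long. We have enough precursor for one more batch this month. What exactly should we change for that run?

The first batch disperses well and is crystalline, so the condensation chemistry and surface capping are working. The trouble is that monoclinic hafnia is the stable form. Without a dopant, the tetragonal form depends on surface energy, which can favour it only in crystals a few nanometres across.

Could the phase assignment be misleading? Small crystals give broad peaks, but broadening tends to merge the two strong monoclinic reflections into something resembling the tetragonal one. The likelier mistake therefore runs the other way, and I would believe your monoclinic result, especially with rods in the microscope.

Those rods are already narrow, but they have grown to about 9 nm long. They may have started tetragonal and transformed as they grew, although the final sample cannot prove that. A slow ramp would encourage this by letting relatively few nuclei form early, then feeding them for two hours.

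Would water or the stir bar explain it? Degassed solvent, argon and a glass coating give us little reason to suspect either. Precipitation with acetone is unlikely to turn small round particles into rods. Adding zirconium could help the phase, but would abandon your undoped material. Simply lowering the temperature risks an amorphous product, while a longer hold favours the stable phase. What we want is many nuclei formed together, followed by very little growth.

For the remaining batch, I would keep the quantities but replace the ramp and long hold with hot injection and an early stop. Heat the chloride in 7 g of trioctylphosphine oxide to 340°C, rapidly inject the isopropoxide dissolved in the other 3 g, kept warm, and cool quickly after ten minutes. Aim for round particles about 3 nm across, accepting a lower yield. Give the flask a wide vent to the bubbler, because propene may evolve suddenly. Judge the phase by X-ray pair distribution analysis, since a broad peak near 30 degrees could equally come from tiny monoclinic or amorphous particles. I think this is your best single attempt, but I put the chance of mostly tetragonal material at somewhat below even.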